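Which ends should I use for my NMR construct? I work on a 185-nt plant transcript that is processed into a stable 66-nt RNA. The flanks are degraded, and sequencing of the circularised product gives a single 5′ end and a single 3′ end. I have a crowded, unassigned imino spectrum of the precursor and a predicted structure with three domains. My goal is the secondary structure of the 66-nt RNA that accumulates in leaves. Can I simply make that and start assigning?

Yes, make the 66-nt RNA with exactly the ends you mapped.

Choosing ends becomes difficult when an artificial fragment has to reproduce the fold it had inside a longer RNA. A cut based on a model can leave half a helix free to mispair, or remove a terminal nucleotide that the core needs. In that situation you would compare a series of truncations with the parent's imino spectrum, continue past misfolded ones, and finish one nucleotide at a time.

Your molecule exists on its own in the cell, and you have measured both its ends. It is therefore the full-length RNA for your question, and there is no boundary to search for. Even a difference from the precursor spectrum would be no reason to move the ends, since processing may change the fold.

Prepare it without extra terminal residues, for example by using self-cleaving ribozymes. Check its length on a denaturing gel and its homogeneity on a native gel. Then record a 1D imino spectrum and a NOESY, and assign as usual.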